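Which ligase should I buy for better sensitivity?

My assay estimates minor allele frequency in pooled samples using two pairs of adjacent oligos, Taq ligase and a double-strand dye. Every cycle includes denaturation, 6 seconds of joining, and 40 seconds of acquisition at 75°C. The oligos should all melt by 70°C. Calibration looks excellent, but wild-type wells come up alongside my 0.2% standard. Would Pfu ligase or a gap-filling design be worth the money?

Best answer: Neither is a dependable improvement, and gap filling can halve efficiency. Edit your program first.

You are counting six seconds of ligation, but the enzyme is also active throughout acquisition. Oligos can pair fleetingly above their Tm, and anything wrongly joined becomes template. An acquisition just ten seconds too long can make your limits around three times worse, with no warning from calibration linearity.

Find the briefest acquisition that gives dependable readings, often 15–30 seconds depending on the machine. If all your oligos melt near 70°C, trim one per strand to 65–67°C. Set up on ice, and read at the highest temperature that a melt curve shows leaves the product double-stranded.

Judge each change with a dilution series and roughly 25 wild-type wells. The lowest usable frequency is 10^((m − k × s − a)/b), where m and s are the wild-type Ct mean and standard deviation, and a and b are the intercept and slope of Ct against log10(frequency). Use k = 3 for detection or 10 for quantification.

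The mechanism is inferred from limited evidence, so let your own limits decide.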